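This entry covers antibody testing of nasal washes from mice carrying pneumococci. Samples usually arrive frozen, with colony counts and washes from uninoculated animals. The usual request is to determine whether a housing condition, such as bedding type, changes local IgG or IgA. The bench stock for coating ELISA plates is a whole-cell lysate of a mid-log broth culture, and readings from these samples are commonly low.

These antibodies were induced by bacteria growing on a mucosal surface, whereas the bench stock comes from free-floating cells. Carriage antibodies tend to bind biofilm lysate better, so the stock alone can understate responses and erase group differences. Use both coatings before reporting no effect. The evidence is limited and weaker for IgA than for IgG, so verify the benefit in washes for each isotype.

1. Qualify the coating strain, because poor biofilm formers add little signal. Apply 0.1% crystal violet to washed, dried 24-hour cultures, rinse, elute with acidified ethanol, and read at 595 nm. Bring in a strong former if needed.
2. Seed a 100 mm polystyrene dish at 1:100 in Todd-Hewitt broth with 0.5% yeast extract. Keep it still for 24 hours at 37°C in 5% CO₂ so that a layer can develop.
3. Pour off the medium and wash gently twice with PBS to remove loose cells. Recover the layer in 1 mL PBS and spin it down.
4. Collect parallel broth cells at an optical density of 0.3–0.5 to provide a matched reference.
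5. Lyse both at 37°C until clear, using Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS. Identical handling limits extraction differences.
6. Check protein by BCA and stained gel, then coat at 2 µg/mL in PBS overnight at 4°C. Keep detergent low and equal, since it impairs coating.
7. Titrate every wash on both lysates. Begin near undiluted, because washes contain far less antibody than serum. Confirm that naive washes stay low, to exclude nonspecific binding.
8. Record both background-corrected signals and divide the biofilm value by the broth value for each animal. Flag broth readings near background, which make this ratio unstable.
9. Compare colony counts, because unequal carriage can explain a difference. If capsule's contribution matters, repeat with an unencapsulated derivative.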